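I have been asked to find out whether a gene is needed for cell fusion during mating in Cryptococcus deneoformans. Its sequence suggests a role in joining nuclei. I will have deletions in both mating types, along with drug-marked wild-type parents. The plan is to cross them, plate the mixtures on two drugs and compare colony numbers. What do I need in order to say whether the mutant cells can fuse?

I need to look at the cells. To make a colony, partners must pair, fuse and then grow under selection, and a low count cannot tell me which step failed. With KAR5 deleted from both JEC21 and JEC20, colonies drop to roughly a third, yet cells joined by a conjugation tube fuse about as often as wild type. Whether that extends to other nuclear fusion genes or backgrounds is unsettled, so I should check for it here.

First, I will label one parent in each cross with Nop1-GFP. Each parent must resist only one drug, counting the tag's marker, or it could grow on the double plates without mating.

Second, I will set up replicate mutant and wild-type patches together on V8 medium.

Third, at 24 hours, I will examine about 100 tube-joined pairs per cross. The fusion fraction is the number with signal in both cells divided by the number examined. This comparison decides my answer.

Fourth, to locate any loss, I will split the patches at that same time. One half gives me joined and fused pairs per total cells. The other goes onto double-drug and nonselective plates. Dividing the double-resistant colony frequency by the fused-pair frequency gives colonies per fused pair.

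If that ratio is lower in the mutant, I can report reduced recovery after fusion, though I cannot yet blame the nuclei. If pairs are scarce, I will test complemented strains before holding the gene responsible. If neither falls, I will repeat at our usual plating time. I must not read the gap between colony counts and the fusion fraction as cell death, since scoring only joined pairs would miss a shortage of pairs.

I will write that joined cells fail to fuse only if their fluorescent mixing falls below wild type.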